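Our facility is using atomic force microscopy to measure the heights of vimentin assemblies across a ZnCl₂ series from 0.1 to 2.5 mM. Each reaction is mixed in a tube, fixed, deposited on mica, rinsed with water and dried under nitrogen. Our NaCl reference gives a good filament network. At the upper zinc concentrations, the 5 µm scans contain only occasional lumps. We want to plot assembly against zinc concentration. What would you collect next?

First find out what the reactions contain before deposition. Zinc can organize vimentin into bundles big enough to see optically, and your scans sample only tiny patches of whatever survives transfer and rinsing. Electron microscopy grids largely miss these bundles. A similar loss on mica is plausible but unconfirmed, so check it as follows.

1. For each dose, combine 5 µL of 10 µM vimentin (5 mM PIPES, pH 7.0, 0.1 mM DTT) with 5 µL of double-strength ZnCl₂ directly on a slide. Include zinc-free and protein-free blanks.
2. Cover, and keep moist at room temperature for about 15 minutes.
3. With no rinsing or transfer, search large areas for fibres by differential interference contrast. Leaving the sample undisturbed matters most.
4. Verify their protein content by fluorescence, using one part FITC-vimentin to four parts unlabelled.
5. For your plot, centrifuge matching reactions for 30 minutes at 100,000 × g and calculate pellet/(pellet + supernatant) from gel bands. Aggregates also sediment, so interpret this alongside the images.

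Check the NaCl reference by negative staining, because its individual filaments are below optical resolution.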